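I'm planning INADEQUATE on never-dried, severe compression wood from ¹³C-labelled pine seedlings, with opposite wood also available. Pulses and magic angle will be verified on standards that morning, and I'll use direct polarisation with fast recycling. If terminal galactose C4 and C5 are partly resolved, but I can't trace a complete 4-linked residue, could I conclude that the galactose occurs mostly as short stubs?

Best answer: People will suggest a badly adjusted probe, but your standards take care of that. The weak step is treating whatever is easiest to resolve as whatever is most common. Experiments that reward motion and narrow lines give a skewed picture whenever much of a material is immobilised in varied conformations.

Galactan in compression wood is in that condition even without drying. Its broad backbone signals overlap cellulose, so long chains could produce exactly your pattern, and you would mistake them for stubs.

Look for the backbone by cross-polarisation proton-driven spin diffusion, with 30 ms mixing, on both woods under identical conditions. Subtract the opposite-wood slice from the compression-wood slice at 78.5 ppm (4-linked C4), then at 69.5 ppm (terminal C4). Begin with cellulose matched at 89 ppm, and check that a full galactose pattern persists as you alter the scale. Use these differences for assignment only, and don't turn their ratio into a chain length, since opposite wood contains some galactan too.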